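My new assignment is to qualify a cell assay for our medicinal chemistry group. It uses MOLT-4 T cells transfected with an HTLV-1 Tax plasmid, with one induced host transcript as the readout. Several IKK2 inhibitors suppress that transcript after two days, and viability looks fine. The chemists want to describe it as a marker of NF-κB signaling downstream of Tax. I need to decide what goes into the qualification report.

What else could lower this transcript? Anything that removes Tax could, and NF-κB blockade can destabilize Tax in T cells while barely touching its mRNA, even from an NF-κB-independent promoter. More compounds, dominant-negative IκBα or M22 would not help me, since each can deplete Tax too.

Published experience is uneven, so my first job is to check our cells. I will take RNA and protein from the same wells and quantify Tax on a western in its linear range. If it stays level, I can drop this concern.

If it drops, I need a drug-free calibration of transcript induction against Tax protein, made with decreasing Tax plasmid and constant total DNA. Each compound gets the score (observed fold change − 1) / (calibrated fold change at its Tax level − 1). Scores well below one support the chemists' description. Scores near one mean we might just be tracking Tax loss. I cannot score samples whose calibrated induction is near baseline.

I will also sample early to see whether nascent target RNA declines ahead of Tax.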